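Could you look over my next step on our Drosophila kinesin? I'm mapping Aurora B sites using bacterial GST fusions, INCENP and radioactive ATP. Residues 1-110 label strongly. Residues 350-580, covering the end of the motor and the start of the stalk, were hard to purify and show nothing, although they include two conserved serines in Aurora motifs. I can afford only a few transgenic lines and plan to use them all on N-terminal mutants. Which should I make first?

Following the brightest band is customary, but it overlooks sites hidden by misfolding. Before ordering flies, assay a roughly 120-residue piece of 350-580 surrounding those serines, cutting in motor loops if needed. It may label even though its parent does not, although how often that happens is unknown. If it is blank, shift the boundaries, and shelve the region only after short, soluble versions fail. If it shows reproducible, kinase-dependent labeling, give those serines lines alongside the conserved N-terminal sites, regardless of intensity. Check native kinesin too, since truncation can expose buried residues.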